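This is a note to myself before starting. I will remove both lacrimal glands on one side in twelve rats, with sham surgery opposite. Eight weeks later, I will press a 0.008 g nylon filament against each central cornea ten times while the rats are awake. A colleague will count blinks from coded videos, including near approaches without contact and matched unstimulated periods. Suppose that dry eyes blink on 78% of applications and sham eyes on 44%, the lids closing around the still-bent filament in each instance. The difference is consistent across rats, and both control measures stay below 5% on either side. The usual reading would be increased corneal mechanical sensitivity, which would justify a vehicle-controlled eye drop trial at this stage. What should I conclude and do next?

Your reading depends on whether the extra blinks come from the same touch being felt more strongly, so consider one application from approach to withdrawal. The rat first sees the filament coming, and an irritated eye might also blink more on its own. Near approaches and unstimulated periods both stay below 5%, however, so neither can plausibly supply a gap of 34 percentage points. Coded videos limit scoring bias, and pairing the eyes removes differences in general jumpiness.

The tip then meets either a wet surface or a dry one. It could skid on tears and grip on dry epithelium, delivering different loads. But a filament that skates off straightens, and yours is still bent when the lids close on both sides. That argues against gross slipping, although it cannot exclude some difference in friction. A thinner tear film should offer little change in cushioning, because liquid is squeezed aside under a sustained load.

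Last comes withdrawal, when a tip could stick to a dry cornea and tug the epithelium, creating a stimulus that the sham eye never receives. That would be a serious alternative if the blinks followed lift-off. They occur while the filament is still pressing, so the tug cannot have triggered them.

Could the sham side have become less sensitive instead? Effects on the opposite side are possible after unilateral injury, but they more usually involve sensitisation, which would narrow your difference. A sham response of 44% also shows that the filament sits in a useful part of the response range.

None of these alternatives explains the result well, and I am fairly confident in the usual reading. Conclude that gland removal has increased corneal mechanical sensitivity relative to the sham side at eight weeks. The result leaves open whether the cause is sensitised nerves or a damaged epithelium that shields them less, but you do not need to settle that before testing a treatment, and the vehicle arm will already account for simple lubrication. Proceed with the vehicle-controlled eye drop trial using the same assay.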